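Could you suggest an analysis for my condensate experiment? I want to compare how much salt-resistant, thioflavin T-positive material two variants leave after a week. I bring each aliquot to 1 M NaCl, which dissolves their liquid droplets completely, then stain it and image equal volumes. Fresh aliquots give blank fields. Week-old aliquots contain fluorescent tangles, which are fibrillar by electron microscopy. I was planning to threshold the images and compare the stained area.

Go ahead with thresholding. ThT imaging misleads when intact liquid droplets glow regardless of fibril content, which is why their conversion is timed in bulk. Your salt step removes those droplets before staining.

Keep the starting protein concentration, salt exposure, settling time and camera settings identical. Choose fields at random, subtract background, and apply a single threshold set from the fresh aliquots. Divide positive area by total imaged area, then average within each independent preparation and compare variants. Report this as the stained area of salt-resistant material.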